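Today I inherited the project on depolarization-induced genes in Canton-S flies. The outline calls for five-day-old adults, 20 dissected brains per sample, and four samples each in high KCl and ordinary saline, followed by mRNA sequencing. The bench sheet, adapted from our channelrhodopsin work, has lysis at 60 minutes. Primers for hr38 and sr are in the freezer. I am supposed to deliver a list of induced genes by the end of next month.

Activity-regulated mRNAs build up more slowly in KCl-treated fly brains than after optogenetic or thermogenetic firing. The hour on this sheet suited channelrhodopsin, but with potassium it would buy me a short list made up largely of stress genes. I am changing the lysis time to 90 minutes, when the response should be broader and stronger. The reason for the delay is unknown, and dissection alone does not account for it.

My procedure will be as follows.

1. I will make saline with 90 mM KCl and lower NaCl by the same molar amount that KCl goes up, preserving osmolarity.
2. I will leave the brains in it for the full 90 minutes and lyse them at once.
3. I will incubate the saline controls equally long and add a freshly dissected set. Comparing against fresh brains alone would mix the potassium response with the stress of sitting in a dish.
4. Before ordering libraries, I will check hr38 by qPCR. The expected cycle shift is log2(fold change). At an hour, a rise of two- to threefold would move hr38 only about one to one and a half cycles, and sr would move less than one. I want a shift comfortably larger than my replicate scatter.
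5. If I have spare flies, I will first compare 60, 90 and 120 minutes, adding a heat-shock primer pair. I will take the earliest time with clear activity markers and no dominance of stress genes. Support for 90 minutes is thin, and the peak could be later.
6. I will retest the best candidates with our channelrhodopsin flies at 60 minutes, because different stimuli share only a small part of their gene lists.

If I still get mostly heat-shock genes and weak markers, I will revisit the harvest time before deciding that the neurons never depolarized.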